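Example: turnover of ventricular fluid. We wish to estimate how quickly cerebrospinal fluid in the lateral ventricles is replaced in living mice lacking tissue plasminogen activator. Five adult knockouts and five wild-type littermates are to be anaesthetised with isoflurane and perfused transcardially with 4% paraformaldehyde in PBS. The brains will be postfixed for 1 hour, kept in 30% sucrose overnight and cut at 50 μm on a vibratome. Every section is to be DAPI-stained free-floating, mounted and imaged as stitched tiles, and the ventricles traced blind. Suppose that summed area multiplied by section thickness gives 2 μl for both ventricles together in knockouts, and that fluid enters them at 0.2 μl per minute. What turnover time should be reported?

No turnover time for the living mouse should be reported from these measurements. Dividing 2 μl by 0.2 μl per minute gives 10 minutes, but the true time is probably longer, possibly by a large margin.

Turnover time is volume divided by inflow, so the volume must be the one that the fluid occupies in life. We should therefore ask whether the ventricles keep their size on the way to the slide. They are soft-walled cavities whose shape depends on the fluid within them and the tissue around them. At death, secretion stops, pressure is lost and the tissue takes up water, so they tend to collapse. Fixation and sucrose change the tissue's dimensions further, and the thin septum and ventricular walls can shift when floating sections are mounted. Tracing every section blind measures the resulting space carefully, but cannot recover the original one.

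Would the distortion be large enough to matter? If the septum merely bowed to one side, one ventricle would gain roughly what the other lost, and the sum would survive. Collapse, however, reduces both, and a narrow cavity can lose much of its volume when its walls move only slightly. That error passes in full into the answer. For illustration, if half the living volume had been lost, the true turnover time would be 20 minutes. The wild-type littermates cannot supply a correction, because their living volume is also unknown, and ventricles of different sizes need not collapse by the same fraction.

Measure the lateral ventricles by T2-weighted MRI in the living mice before perfusion, and divide that volume by the inflow, ideally measured under the same anaesthesia. The 2 μl should be reported only as ventricular volume in fixed sections.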